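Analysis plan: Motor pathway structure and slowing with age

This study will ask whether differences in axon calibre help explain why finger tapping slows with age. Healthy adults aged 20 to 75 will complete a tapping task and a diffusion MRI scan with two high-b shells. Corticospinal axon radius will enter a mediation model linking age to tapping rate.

We will calculate spherical-mean and spherical-variance radii in coherent tract segments, comparing them by paired tests and Lin's concordance. Each is repeatable in healthy corticospinal tracts, yet they disagree systematically, so using one could carry model error into the mediation. Choosing variance alone offers no assurance: in simulations it removes soma signal, but astrocytes and oligodendrocytes raise both estimates. If our pipeline recovers synthetic cylinders and no plausible parallel diffusivity reconciles the estimates, we will fit the mediation twice and call both mediators effective MR radii, leaving their difference unattributed.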